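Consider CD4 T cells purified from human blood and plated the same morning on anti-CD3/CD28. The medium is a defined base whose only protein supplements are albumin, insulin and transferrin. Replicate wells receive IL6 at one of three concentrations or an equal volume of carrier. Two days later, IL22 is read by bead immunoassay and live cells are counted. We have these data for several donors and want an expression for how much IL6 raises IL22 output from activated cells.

Begin with what accumulates in a well. Its IL22 concentration is approximately Y = N × q × t / V, where N is the average live cell number, q is the average secretion rate per cell, t is time and V is volume.

Next, divide the rate into parts. Let b be the rate in activated cells given carrier, and let a(d) be the increase caused by IL6 at dose d. In cultures maintained with IL7, two more terms are needed: its own effect, c, and its interaction with IL6, i(d). Treated cells then secrete at b + a(d) + c + i(d), and controls at b + c. The difference is a(d) + i(d), so the interaction survives even when c is nearly zero. Such synergy has been observed in one mouse line, and it is why IL7-maintained cells should be washed and tested with and without IL7.

Here the cells were plated on the day of collection, in medium containing no IL7 or other added cytokine. Both c and i(d) drop out, and ordinary subtraction yields a(d). Activation is part of the question being asked. The calculation therefore goes as usual.

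1. Convert bead fluorescence to IL22 concentration with the standard curve, allowing for any dilution.
2. Average the replicate wells for each donor and condition.
3. Calculate D(d) = Y(d) − Y(0) within each donor.
4. Multiply each well's concentration by V, divide by its live count, and repeat the averaging and subtraction. The endpoint count only approximates N, but it helps distinguish greater secretion from greater cell number.
5. Average the differences across donors and give a confidence interval, treating donors as the independent units.

D(d) is the required estimate of the extra IL22 that IL6 elicits from activated cells over two days. The existing wells are sufficient to calculate it.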